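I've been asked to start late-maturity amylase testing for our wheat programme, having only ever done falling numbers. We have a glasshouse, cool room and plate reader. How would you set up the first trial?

I'd start with a cool-shock pilot of about 12 to 20 lines, with four treated and four untreated pots each. Include Spica as a constitutive positive, Kennedy as an inducible positive and Hartog and Janz as negatives, or proven local equivalents. Tall resistant standards such as Halberd can express LMA after a summer shock and inflate your cut-off. That may not happen everywhere, so compare their treated and untreated pots before relying on them.

Sow so that grain fills in mild weather, around 23°C by day and 15°C at night, since heat makes results unreliable. Tag each spike at anthesis, because timing matters most. About 26 days later, move the treated pots to a lit cool room for seven days at 18/12°C, then return them to ripen fully. Water at the base, as sprouting produces the same enzyme. If space is short, treat cut tillers standing in water.

Mill the tagged spikes from each pot separately and assay in duplicate, with blanks and a reference flour on every plate. A microplate version of Megazyme's Ceralpha assay is an accessible start. A high-pI amylase ELISA, if available, suits larger screens and avoids interference from green-grain amylase. Your old high and low falling number samples make handy practice material.

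Set a provisional cut-off for each run at the treated negatives' mean plus three standard deviations, and trust it only if they stay near their untreated values and the inducible positive reads clearly higher. Save some whole grains to check highs by halving them: LMA raises both halves, early sprouting mainly the embryo half. Repeat before discarding any line.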